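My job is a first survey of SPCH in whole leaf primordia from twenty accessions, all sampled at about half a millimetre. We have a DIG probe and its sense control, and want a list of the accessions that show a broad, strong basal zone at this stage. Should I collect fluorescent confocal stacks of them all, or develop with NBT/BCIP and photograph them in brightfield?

Probe penetration is the obvious worry, but these primordia are well inside the roughly one-millimetre range of the whole-mount method.

More relevant is that one option may show only the prominent part of a pattern. That misleads when an answer depends on sparse signal at the fringes. With SPCH, colour development can overlook lone cells beyond the base, probably because it is less sensitive, shrinking both the domain and its overlap with MUTE. Mapping those limits takes tyramide fluorescence, Calcofluor in ClearSee and a confocal.

My list, however, involves no limits. It asks only whether a broad, strong zone is present, and broad patterns are what NBT/BCIP shows well. Stacks from twenty accessions would spend days on detail that I won't score. I'll use NBT/BCIP, develop antisense and sense samples for the same time, and record which accessions show the basal zone.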